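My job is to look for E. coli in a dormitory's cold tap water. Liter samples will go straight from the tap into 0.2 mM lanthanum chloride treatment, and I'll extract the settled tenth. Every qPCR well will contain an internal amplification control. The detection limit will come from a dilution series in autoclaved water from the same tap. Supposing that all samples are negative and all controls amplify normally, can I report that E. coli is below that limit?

Inhibition is the obvious worry, but normally amplifying internal controls would answer it.

What bothers me is that the standards get a treatment that the samples don't. A detection limit includes every loss along the way, so it transfers only if both materials lose the same share. Heating can alter a material's chemistry, and a control added at the end can't see earlier losses.

My vulnerable step is flocculation. Lanthanum can collect most cells from autoclaved tap water yet fail to concentrate them from fresh, probably for lack of alkalinity. My limit would then be too optimistic, and the negatives couldn't support it.

To make that claim, I need to add sodium bicarbonate to 20 mM (1.68 g per liter) ahead of the lanthanum. Bringing the pH to somewhere between 7 and 9 won't substitute. Capture improves greatly but differs among species, so I'll check it with E. coli itself, at 10⁶ to 10⁷ CFU per liter, looking for over 60% of the DNA in the floc phase. Then I'll establish the limit in unautoclaved, bicarbonate-treated water, since capture at high counts may not hold at low ones.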